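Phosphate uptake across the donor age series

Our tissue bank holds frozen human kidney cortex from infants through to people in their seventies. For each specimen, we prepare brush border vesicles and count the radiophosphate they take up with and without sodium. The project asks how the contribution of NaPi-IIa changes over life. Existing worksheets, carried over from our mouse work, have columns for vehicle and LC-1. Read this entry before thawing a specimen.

1. Add a worksheet column for BAY-767, which inhibits NaPi-IIa selectively. This step matters most. LC-1 was published against NaPi-IIa but also shuts down its SLC34 relatives, NaPi-IIb and NaPi-IIc. The resulting error is negligible in mice but around 20–40 percentage points in people, enough to make an older donor's value up to twice what it should be.

2. Choose doses by titrating each drug on vesicles between 1 nM and 100 µM, because cell culture potencies are an unreliable guide. Expect to need 100 µM in the uptake solution. Neither drug dissolves beyond that, so record whether inhibition has leveled off.

3. Lay out eighteen tubes per donor: three treatments, in NaCl and KCl, in triplicate. Bring all to 1% DMSO so that solvent effects cannot mimic inhibition.

4. Incubate for ten seconds at pH 7.4 and 25°C. This keeps uptake linear, even with frozen starting tissue.

5. Remove background by subtracting each treatment's own KCl mean from its NaCl mean. Enter vehicle as V, BAY-767 as S, and LC-1 as P.

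6. Record 100 × (V − S)/V under NaPi-IIa. Record 100 × (S − P)/V under NaPi-IIb/c, since only LC-1 removes that portion. Record 100 × P/V under non-SLC34, expecting about a quarter. Keep ages and sexes apart, because pooling can conceal differences.

7. Accept the run only if V ≥ S ≥ P within error and the drugs alter neither phosphate uptake in KCl nor sodium-driven leucine uptake. These controls expose nonspecific effects.

8. Note possible bias. Unsaturated BAY-767 lowers apparent NaPi-IIa and raises NaPi-IIb/c, and spillover onto those relatives does the opposite. Unsaturated LC-1 raises the non-SLC34 value. Selectivity is known from expression systems, with NaPi-IIc in engineered form. Screen any alternative drug against all three carriers at its assay concentration.

9. Describe results as vesicle uptake, since reabsorption was not measured. Leave IIb and IIc combined and the residual unassigned, because these drugs cannot identify them further. Expected human ranges rest on few kidneys, all unsuitable for transplant, so judge a run by its controls.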